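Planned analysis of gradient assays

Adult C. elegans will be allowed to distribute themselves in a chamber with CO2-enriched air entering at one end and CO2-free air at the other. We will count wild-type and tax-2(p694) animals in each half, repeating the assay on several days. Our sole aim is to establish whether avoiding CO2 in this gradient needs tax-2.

The usual approach lets one promoter mutant stand for loss of the gene, which can mislead when a response survives. In AFD imaging, for instance, a late CO2 rise grows in p694 but vanishes from null recordings. Our endpoint is avoidance, however, which both alleles almost eliminate, so a null would give the same answer.

For each chamber we will calculate (worms on the CO2 side − worms on the air side)/total, then compare genotypes with chambers as replicates. We will proceed with p694 and interpret lost avoidance as a requirement for tax-2.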